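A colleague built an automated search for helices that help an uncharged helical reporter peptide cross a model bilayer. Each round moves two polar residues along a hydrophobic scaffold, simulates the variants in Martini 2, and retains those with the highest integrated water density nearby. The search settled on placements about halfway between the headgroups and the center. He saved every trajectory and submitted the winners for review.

Convergence at that depth arises because polar residues partway down are best at drawing water in. Nearer the center they stay dry, yet they reduce the density of lipid tails, which itself makes passage easier. The search has therefore optimized hydration and may have thrown away its best helpers.

He should rescore all variants that stayed transmembrane, including the discarded ones, against a fully hydrophobic scaffold in an identical bilayer. Each needs at least a microsecond. The main score should be the scaffold's mean tail bead count minus the variant's, taken in a disk of radius 2.0 nm around the helix that extends 0.5 nm to either side of the midplane. Extra water, counted within a radius of 2.5 nm and 2.0 nm to either side, can separate similar scores. Where replica noise hides the order, the deeper placement should survive.

Support for this rule is limited, and labs do not all agree. Before restarting the search, he should calculate crossing barriers for the rescored leaders and his wettest winner.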